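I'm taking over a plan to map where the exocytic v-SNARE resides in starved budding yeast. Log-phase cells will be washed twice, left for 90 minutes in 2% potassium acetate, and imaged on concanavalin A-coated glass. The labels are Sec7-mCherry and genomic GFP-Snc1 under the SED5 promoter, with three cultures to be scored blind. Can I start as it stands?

Both labels are proxies, one for a protein pair and one for an organelle, and both earned their reputations in fed cells. When physiology shifts, a proxy can disperse while the thing it represents persists.

For Snc1 at this expression, that's known to happen: over 95% of starved cells show only haze. I'd conclude that hardly any compartment holds the v-SNARE, although identically tagged Snc2 stays bright on a remodeled trans-Golgi network. The difference is unexplained. Sec7 is doubtful too, because starvation strips some peripheral proteins from the Golgi.

So I need a new strain first, with Snc2 as the reporter. I'll integrate one N-terminal GFP at SNC2 under the SED5 promoter, and replace the Sec7 label with three C-terminal mCherry copies on the integral protein Drs2. I'll inspect growing cells, then count starved cells with foci in each channel, and only then test the overlap.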